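How can a program excel at predicting protein interactions while discovering hardly any partners? It can keep guessing that proteins bind themselves. Such guesses come true far more often than others, so its accuracy reflects a taste for easy cases.

Now take mice learning to blink before an air puff. A lenient detector also picks up small, randomly timed twitches. These make up more of a weak learner's record, so its timing looks poor even if its learned blinks are punctual. In both cases, a second difference has leaked into the comparison.

Try this one.

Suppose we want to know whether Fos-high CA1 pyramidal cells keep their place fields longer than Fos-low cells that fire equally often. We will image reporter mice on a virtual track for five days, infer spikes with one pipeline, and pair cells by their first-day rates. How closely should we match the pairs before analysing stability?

Notice that we would be matching on an estimate. When something else feeds an estimate unequally in two groups, equal values hide unequal realities. Here, brightness per spike enters the rate as self-pairs entered accuracy and twitches entered timing. Each Fos-high cell may outfire its partner, and we could credit Fos with stability that belongs to activity.

Why that direction? In slices, Fos-induced cells give smaller transients per spike, although their kinetics and electrical properties look ordinary. The evidence is thin and the mechanism unknown, but a shared pipeline probably undercounts them.

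Tighter matching won't help, and unlike self-pairs, this trait can't be read from the existing data. So patch both types, image known spike trains, and run those traces through your pipeline at in vivo noise levels. Find the fraction of spikes recovered in each group, rematch across the plausible range of corrections, and see whether any stability advantage survives.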